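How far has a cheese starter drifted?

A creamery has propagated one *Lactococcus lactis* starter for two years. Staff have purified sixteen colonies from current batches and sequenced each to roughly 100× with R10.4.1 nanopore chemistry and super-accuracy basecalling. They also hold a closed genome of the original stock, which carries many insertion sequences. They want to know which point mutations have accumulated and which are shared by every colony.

Draw candidate positions from two callers before counting any mutations. The reason follows from how a mutation reaches the final table.

A pure colony has one allele per position, but noisy reads show a mixture. Clair3 sometimes judges even a strongly supported mutation heterozygous, and `--haploid_precise` then deletes it. Admitting all such calls would bring in more artefacts than mutations.

Let C contain every position Clair3 reports in any colony. Recounting C repairs a loss only if at least one colony kept the call. A mutation deleted in all its carriers lies outside C, making the starter look too stable.

Therefore, run BCFtools on the same alignments to obtain B. Filter each set separately, starting near allele frequency 0.8, and recount B ∪ C in all sixteen colonies. Record N wherever the strands lack the same clear majority. Long reads can span insertion sequences, so retain those with unique alignments and ordinary depth.

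This remedy has not been benchmarked, and its rationale comes from Enterobacterales. Start with mapping, but compare mapping and assembly calls with Illumina data for a few colonies. Confirm doubtful groupings in polished assemblies.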